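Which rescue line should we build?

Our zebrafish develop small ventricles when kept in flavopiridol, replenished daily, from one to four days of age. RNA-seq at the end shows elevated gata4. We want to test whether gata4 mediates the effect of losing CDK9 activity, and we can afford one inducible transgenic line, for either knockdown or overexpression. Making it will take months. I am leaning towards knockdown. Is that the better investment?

Most people would knock down the elevated gene to bring it back to normal. That could deepen the very shortage you need to correct. During continuous flavopiridol exposure, gata4 can be low early and high by day four, when phosphorylation of CDK9's target may have recovered. Your ventricles could carry damage from the earlier period.

Run a short time course before ordering a construct.

1. Sample drug-treated and vehicle siblings two to four hours after dosing, then at two, three and four days of age. Prepare protein and RNA each time.
2. Measure polymerase II phospho-Ser2, Cdk9 and a loading control by western blot. Total polymerase II is worth adding if you have a suitable antibody, as it reveals whether the polymerase itself has declined.
3. Plot normalised phospho-Ser2 as treated divided by age-matched vehicle. Movement back towards one suggests the fish are adapting. Compare Cdk9 across the same samples, but do not require it to increase.
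4. Let the earliest gata4 measurement under clear suppression guide the purchase. If it is down, overexpression during that window is the logical rescue. If it is already up, knockdown becomes reasonable. A later switch should not overrule this, even with phospho-Ser2 still low, because RNA can rebound during continued inhibition.
5. See whether genetically reducing Cdk9 moves gata4 the same way. Check depletion by blot, since unchanged gata4 means little if most Cdk9 protein survives.

The evidence for this reversal is limited and comes from whole larvae, so examine isolated hearts if feasible. Direct regulation of gata4 is unproven, and other flavopiridol targets could contribute to the phenotype.

Your current RNA-seq describes long exposure, with compensation and renewed kinase activity both possible. On its own, it cannot choose between the two lines.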